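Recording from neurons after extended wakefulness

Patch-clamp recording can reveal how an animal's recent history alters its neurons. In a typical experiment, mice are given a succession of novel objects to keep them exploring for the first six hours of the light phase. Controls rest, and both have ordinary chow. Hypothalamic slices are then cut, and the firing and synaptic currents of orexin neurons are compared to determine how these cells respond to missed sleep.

These recordings come from animals that have spent their usual rest period moving about, with or without eating more. Orexin neurons respond to energy status, so either hunger or feeding could resemble a sleep effect. Six hours awake can reduce weight by about 5% despite available chow, while intake ranges from normal to over twice normal. Results are inconsistent among laboratories and must be checked for each deprivation method.

Begin by measuring consumption, corrected for spillage. Weigh every mouse at slicing time on two baseline days, and express its post-treatment weight relative to that mean.

Where weight is lost, pair-feeding is inadequate because it ignores expenditure. Include undisturbed mice fasted over the same interval, adjust their restriction to match the loss, and record their sleep. Supplemental food during deprivation offers another test, provided it maintains weight and sleeping controls receive the same diet. Both controls are reasoned but still need validation.

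Where consumption increases, equalize it or remove chow from both groups. A deficit remains possible even then.

Cut all slices at the same circadian time without refeeding. Favor effects that distinguish deprived mice from fed and fasted controls alike.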